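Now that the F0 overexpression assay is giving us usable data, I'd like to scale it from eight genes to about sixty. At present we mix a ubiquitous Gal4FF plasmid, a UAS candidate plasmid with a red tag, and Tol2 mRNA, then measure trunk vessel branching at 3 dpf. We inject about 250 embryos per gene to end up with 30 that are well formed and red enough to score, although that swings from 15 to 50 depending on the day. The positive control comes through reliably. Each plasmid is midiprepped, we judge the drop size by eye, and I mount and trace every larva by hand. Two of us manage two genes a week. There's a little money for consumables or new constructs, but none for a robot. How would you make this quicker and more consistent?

I would replace the two plasmids with one Tol2 construct, ubi driving candidate-P2A-mCherry. Cells then need to inherit only one plasmid, and less DNA and no Gal4 should mean fewer deformities. Gal4's DNA-binding domain appears toxic when expressed everywhere for days, so even the milder Gal4FF may be costing you embryos. To check, compare your mix with one carrying a frameshifted driver, keeping Tol2 mRNA in both. You lose Gal4 amplification with a single construct, so compare both designs using your positive control and a weaker hit before cloning all sixty.

- Switch to column minipreps with an endotoxin wash, checking one against its midiprep, and normalise concentrations.
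- Calibrate every needle in oil over a micrometer, where a 124 µm drop is 1 nl. Start with 15 to 20 pg DNA and 25 pg Tol2 mRNA from single-use aliquots, injected into the cell at the one-cell stage.
- Sort at 1 to 2 dpf against a fixed red threshold.
- Image anaesthetised larvae in moulded agarose grooves instead of embedding them.
- Count ectopic branches over the same ten segments, blinded, and trace only the hits. This probably saves the most time.

If the pilot improves yield, aim for 100 to 120 embryos per gene and six genes a week. Include positive and mCherry-only controls each day, and repeat hits on another clutch.

If direct expression proves too weak, try ubi:QF-VPR with your candidates behind QUAS. That keeps the amplification without Gal4. High doses are still toxic, so pilot 1 to 15 pg of driver with your positive control.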